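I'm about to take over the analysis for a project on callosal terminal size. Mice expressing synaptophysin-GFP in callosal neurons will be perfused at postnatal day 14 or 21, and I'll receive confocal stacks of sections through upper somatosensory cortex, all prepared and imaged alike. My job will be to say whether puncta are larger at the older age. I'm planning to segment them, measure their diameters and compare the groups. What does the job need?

These are young callosal axons with a synaptophysin label, so my first thought is of puncta that move, split or merge within minutes in living pups. That causes trouble when someone returns to a field the next day and uses position to decide which punctum is which. A punctum that has simply relocated can then be booked as one lost and one gained.

But my stacks will come from perfused animals. Each mouse supplies one fixed moment, and the two ages are different mice. I won't be assigning any punctum an identity across time or calculating turnover. I only need the distribution of sizes present at each age, and the sections give me that.

So the ordinary analysis fits. I'll have the files coded to hide age, segment them all with the same settings, and measure apparent diameters. I'll plot the distribution for each mouse and take its median. Then I'll compare the ages with mouse as the unit, and report the difference in punctum diameter with its confidence interval.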